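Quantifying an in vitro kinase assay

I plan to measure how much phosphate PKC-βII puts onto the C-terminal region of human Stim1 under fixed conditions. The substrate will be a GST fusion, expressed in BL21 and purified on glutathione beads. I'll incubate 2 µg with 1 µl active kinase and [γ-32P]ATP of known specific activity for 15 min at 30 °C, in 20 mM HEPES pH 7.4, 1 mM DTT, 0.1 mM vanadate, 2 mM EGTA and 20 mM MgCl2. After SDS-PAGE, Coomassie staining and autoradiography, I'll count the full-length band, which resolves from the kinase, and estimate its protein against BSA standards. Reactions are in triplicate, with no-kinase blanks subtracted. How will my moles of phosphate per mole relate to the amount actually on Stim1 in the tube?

I'll start with the tag, since the band contains GST as well as Stim1, and a no-kinase blank cannot reveal phosphate put on GST. To matter, the tag would have to take a sizeable share of the counts. Folded GST is generally a poor PKC substrate, whereas the Stim1 tail offers many accessible serines and threonines, so I expect a small contribution. A GST-only lane with the same linker would confirm that, and is most useful if labelling is weak or the vector encodes a kinase site.

Next I look at the buffer. EGTA removes calcium, and there is no lipid activator, so a conventional PKC such as βII may run well below its maximum. That could lower the phosphate transferred considerably, but it lowers the true and measured amounts together. DTT and vanadate likewise act on what happens in the tube. Afterwards, phosphoserine and phosphothreonine survive ordinary SDS sample preparation and acidic staining, while free ATP runs or washes away and the autophosphorylated kinase lies elsewhere.

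That leaves the stain. Coomassie responds to composition, so BSA is an imperfect standard for this fusion, and I would allow an error of roughly tens of percent in either direction. Because counts and protein come from the same band, loading losses and truncated products largely drop out of the ratio.

I therefore expect your value to approximate the true average phosphate per full-length Stim1 fusion, with accuracy limited mainly by the protein estimate. Use the whole fusion's molecular mass, correct for decay, and count the ATP standard in the same way as the gel slices. The number will describe these particular 15-minute conditions, and should not be read as the maximum stoichiometry or the number of sites.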